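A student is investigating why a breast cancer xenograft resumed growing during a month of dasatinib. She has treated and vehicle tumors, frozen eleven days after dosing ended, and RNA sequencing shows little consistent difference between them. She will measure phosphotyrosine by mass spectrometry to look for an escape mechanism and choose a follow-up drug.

Question 1. What is the customary reading of such samples, and why does it fail?

One assumes that the drug has cleared and its targets have recovered, so any difference reflects resistance. However, weeks of dasatinib can leave target phosphorylation reduced for one to three weeks, even with regrowth and no shared RNA response. She should expect this footprint in her existing tumors.

Question 2. How can she recognize it?

She should correct loading with channel medians from the immunoprecipitation supernatant and calculate log2(treated / mean vehicle) for every site. The signature is a joint decrease in Src family kinases, substrates such as annexin and delta-catenin, and other targets such as DDR1. Kinase enrichment on the decreased phosphoproteins should point to the Src family.

Question 3. Would that pattern explain the escape?

It would not, because responsive and regrowing tumors can both show it. Nor would it prove that drug remains in the tissue. Evidence for persistence is limited and its cause is unsettled, so she would need tumor drug measurements and harvests at several intervals.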